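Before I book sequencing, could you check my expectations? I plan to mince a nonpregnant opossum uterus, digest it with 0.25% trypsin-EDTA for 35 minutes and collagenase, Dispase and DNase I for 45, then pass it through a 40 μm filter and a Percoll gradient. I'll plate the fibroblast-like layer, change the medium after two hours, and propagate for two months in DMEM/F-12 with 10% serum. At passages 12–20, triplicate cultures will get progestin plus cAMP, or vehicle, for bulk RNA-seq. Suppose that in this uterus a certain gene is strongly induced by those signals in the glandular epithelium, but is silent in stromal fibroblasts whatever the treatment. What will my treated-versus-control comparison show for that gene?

You should see no induction, with zero or near-zero counts in both treated and control cultures. The gene will probably be dropped by your low-expression filter.

The only real route to a signal would be glandular cells surviving in the culture, and a strongly induced gene could show up from a fairly small population. So would any be left? Some will get through the digest, but the 40 μm filter removes gland fragments, Percoll enriches the fibroblasts, and changing the medium at two hours discards most of the slower-attaching epithelial cells. Then come two months and at least twelve passages in ordinary serum medium. Primary glandular cells grow poorly under those conditions and lose their differentiated hormone responses, while fibroblasts expand by orders of magnitude. I wouldn't expect a meaningful responsive population by then.

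Your libraries will therefore reflect the fibroblasts, in which this gene is silent. Any fold change calculated from a few stray reads would just be counting noise, so I'd go ahead and book the sequencing.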